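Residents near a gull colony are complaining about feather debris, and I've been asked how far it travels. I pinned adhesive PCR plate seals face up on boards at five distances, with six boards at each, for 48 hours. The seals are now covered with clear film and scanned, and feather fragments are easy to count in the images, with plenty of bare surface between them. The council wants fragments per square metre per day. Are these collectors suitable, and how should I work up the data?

The standard choice for settling debris is a sticky surface, and its weakness appears when the catch has to become a PCR template. In airborne vertebrate DNA work, plate seals tend to produce stubborn non-specific bands, so dry cotton gauze with DNeasy Blood & Tissue is the better starting point there. Your measurement comes from images, however, and involves no extraction or amplification. The seals are suitable, and you can use the scans you have.

Set a minimum fragment size and count a fixed area of every image with the distance labels hidden. Have someone else recount a subset to check agreement. Divide each count by the area examined in square metres, then by two days. The bare space between fragments suggests that overlap is hiding little.

Plot all six values at each distance, along with their mean and its uncertainty, treating the board as the replicate. Report the wind and rainfall during exposure, and repeat in other weather before describing the distances as typical.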